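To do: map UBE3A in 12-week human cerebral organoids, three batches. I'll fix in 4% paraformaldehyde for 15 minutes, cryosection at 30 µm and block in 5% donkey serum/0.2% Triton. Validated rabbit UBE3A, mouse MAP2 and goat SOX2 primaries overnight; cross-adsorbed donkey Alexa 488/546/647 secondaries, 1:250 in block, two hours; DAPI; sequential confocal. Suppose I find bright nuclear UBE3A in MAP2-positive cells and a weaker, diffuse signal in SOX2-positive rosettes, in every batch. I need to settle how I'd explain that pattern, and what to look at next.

The weak, diffuse rosette signal is the part that could resemble secondary antibody sticking to tissue. With cross-adsorbed donkey secondaries diluted in donkey serum, that background should be low. It also would not plausibly pick out neuronal nuclei in every batch while sparing the densely packed progenitor nuclei in the same sections. At most it adds a little haze, so the contrast stands.

My working explanation is that UBE3A accumulates in the nucleus as SOX2-positive progenitors become neurons, with a weaker, more dispersed distribution beforehand. This fits its known nuclear enrichment during neuronal maturation.

Next, I'll measure nuclear intensity and nuclear-to-cytoplasmic ratio in both populations, using DAPI masks and fixed acquisition settings, and summarize by organoid and batch. Earlier and later organoids will show when the shift appears. Co-staining for TBR2, then CTIP2 or SATB2, will place it relative to intermediate progenitors and cortical neuron identity. After that, RNA FISH for UBE3A-ATS would show whether nuclear accumulation coincides with the onset of the antisense transcript that silences the paternal allele.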